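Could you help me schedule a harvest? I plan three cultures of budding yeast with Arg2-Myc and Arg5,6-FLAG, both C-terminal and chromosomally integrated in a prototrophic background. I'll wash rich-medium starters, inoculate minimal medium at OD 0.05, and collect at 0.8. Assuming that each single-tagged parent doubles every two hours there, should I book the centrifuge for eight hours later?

Plasmid loss would be the common concern, but your tags are integrated. What I notice is that you're timing a twice-modified assembly from once-modified ones. Extra bulk can impair contacts while other properties look fine. A tail-tagged adenosine receptor, for example, binds blockers normally yet responds poorly to activators, probably through obstructed coupling.

Your parents offer similarly incomplete reassurance, and those four doublings may never come. These two tags together can make yeast dependent on arginine. Cleavage should leave Arg2's kinase partner untagged, but that doesn't protect the pair, and success in another genotype wouldn't clear it either.

Before booking, spot washed untagged, single-tagged and double-tagged cells on minimal plates with and without 1 mM arginine. In liquid, count doublings as log2(final OD / starting OD), then redilute, because reserves might support one or two. If growth stalls, schedule the single-tagged strains instead. Don't rescue the timetable with arginine, which represses the pathway that you're studying.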